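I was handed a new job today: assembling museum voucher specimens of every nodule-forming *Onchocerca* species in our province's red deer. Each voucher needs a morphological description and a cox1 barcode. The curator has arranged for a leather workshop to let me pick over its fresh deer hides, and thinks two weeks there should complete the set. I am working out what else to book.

What actually reaches that workshop? *O. jakutensis* nodules should, since they stick to hides. But *O. flexuosa* generally stays behind in the fascia over the back, so I could barcode everything there and still lack a common species. I need days at a game larder instead. I'll pair each hide with its carcass before trimming, search the inner hide, then search the fascia from shoulder blades to sacrum and the thighs, identifying worms from both. Until then, I can't treat a gap in our collection as a gap in the province's fauna.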